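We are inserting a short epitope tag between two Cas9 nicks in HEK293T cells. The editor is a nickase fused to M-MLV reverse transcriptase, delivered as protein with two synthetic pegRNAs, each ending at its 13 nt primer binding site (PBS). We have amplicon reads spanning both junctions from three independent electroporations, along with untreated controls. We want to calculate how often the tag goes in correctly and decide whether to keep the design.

The calculation follows from how a junction forms. A nick releases a genomic flap, the flap pairs with an RNA, and the enzyme extends it. Each read therefore records where copying began and how the cell repaired the product.

A competing start site would matter here. When LINE-1 ORF2p copies a polyadenylated RNA, its preference for poly(A) and tolerance of mismatches apparently let the flap prime on the tail. A short PBS can then leave about half the first-strand junctions faulty, which is a reason to use sites near 30 nt. In this experiment, however, M-MLV reverse transcriptase copies RNAs that end at the PBS. There is neither ORF2p nor a template tail, so ordinary prime editing practice applies.

1. Reads sample the alleles in the dish. Filter them for quality and call the remaining total N.

2. Each allele may be unchanged, correctly edited or otherwise altered. Align reads to both the original and intended sequences, using a window that covers both nicks and their flanks.

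3. A correct allele needs the complete tag and two exact junctions. Call the number of such reads C, so that precise editing efficiency is C/N.

4. Repair errors and copying into the pegRNA scaffold can still occur. Count reads with unintended indels, partial tags or scaffold sequence as B, giving a byproduct frequency of B/N.

5. The altered alleles comprise these two classes, so product purity is approximately C/(C + B).

6. PCR and sequencing contribute errors of their own. Process the untreated controls identically to estimate that background, then report each electroporation separately along with the mean.

Keep the design if its efficiency and purity meet your needs. If efficiency is low, screen guides and PBS lengths in the usual range of about 10–17 nt. Nothing here calls for 30 nt sites.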